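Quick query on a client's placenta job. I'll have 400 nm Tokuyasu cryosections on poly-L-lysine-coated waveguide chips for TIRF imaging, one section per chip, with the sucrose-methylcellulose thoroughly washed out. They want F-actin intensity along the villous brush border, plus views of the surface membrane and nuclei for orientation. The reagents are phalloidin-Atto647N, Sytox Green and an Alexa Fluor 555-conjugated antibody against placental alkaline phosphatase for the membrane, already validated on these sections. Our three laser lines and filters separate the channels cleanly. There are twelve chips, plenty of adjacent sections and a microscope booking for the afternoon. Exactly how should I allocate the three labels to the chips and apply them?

The quantity at stake is phalloidin intensity, so splitting the labels between chips would be justified only if an orientation stain corrupted that signal. Splitting also has a real cost, because adjacent sections cut different microvilli and cannot locate the membrane exactly in the section being measured.

Bleed-through is excluded by the stated optics. Energy transfer from Alexa Fluor 555 to Atto647N requires separations of a few nanometres, whereas the antibody sits outside the membrane and the actin core lies inside. Any transfer would also be irrelevant when Atto647N is excited directly with its own laser. Competition is no more convincing, since the three reagents bind different targets, and a validated antibody is unlikely to disturb phalloidin as a membrane-partitioning dye might.

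Access is not a serious objection either. Sectioning has opened the cells and the embedding film is gone, so detergent is unnecessary. Atto647N is somewhat sticky and poly-L-lysine can retain antibody, but ordinary albumin blocking and washing deal with both. The evanescent field samples only the part of the section nearest the chip, and coupling can vary between chips. Those are properties of the platform, however, and separating the labels would improve neither while reducing the number of actin measurements.

The timing is comfortable. A directly conjugated antibody needs no secondary, and all twelve chips can be stained together in about two hours before the booking.

Put all three labels on all twelve chips. Block with 1% BSA in PBS for 20 minutes, apply the antibody at its validated dilution and time, and wash three times. Add phalloidin (about 100 nM) and Sytox Green (about 200 nM) together for 20 minutes, wash three times, mount in aqueous medium and image with fixed settings. I am confident that this routine triple stain will serve.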